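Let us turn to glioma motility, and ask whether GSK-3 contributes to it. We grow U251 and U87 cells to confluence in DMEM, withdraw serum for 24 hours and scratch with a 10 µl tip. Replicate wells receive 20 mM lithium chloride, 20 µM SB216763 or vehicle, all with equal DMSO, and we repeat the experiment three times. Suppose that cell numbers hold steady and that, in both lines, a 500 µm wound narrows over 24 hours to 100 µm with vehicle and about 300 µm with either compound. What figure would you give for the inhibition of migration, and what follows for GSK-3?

We would report about 50% inhibition, and conclude that GSK-3 activity contributes to migration in both lines. The figure comes from the distance closed. Vehicle wounds narrow by 400 µm and treated wounds by 200 µm, so each edge advances at roughly 8 µm per hour in controls and 4 µm per hour with either compound. Since cell numbers hold steady, differences in growth or cell loss do not explain the gap.

We might wonder about the salt, because 20 mM lithium chloride adds roughly 40 mOsm to a medium of a little over 300. That is a modest rise, to which cells adjust by regulating their volume. More decisively, SB216763 produces the same slowing at a thousandth of the concentration, where its osmotic contribution is negligible. The two compounds are chemically unrelated and inhibit GSK-3 by different mechanisms, so their shared target is the simplest explanation for their agreement. Under these conditions, U251 and U87 cells need GSK-3 activity to move at full speed.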